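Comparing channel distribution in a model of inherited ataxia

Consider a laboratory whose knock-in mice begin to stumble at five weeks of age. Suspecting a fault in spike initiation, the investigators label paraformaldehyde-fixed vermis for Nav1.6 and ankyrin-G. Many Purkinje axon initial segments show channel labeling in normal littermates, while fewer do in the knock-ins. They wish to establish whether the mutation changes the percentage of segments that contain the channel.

Repeat the staining with glyoxal fixation and a well-piloted antibody before concluding that Nav1.6 is absent or even diminished. Paraformaldehyde and weak antibodies can produce false negatives that affect genotypes unequally despite identical handling. Once detection improves, both groups may prove almost uniformly positive.

After a PBS flush, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol (pH 5.0), and postfix overnight. Cryoprotect, cut 20 µm frozen sections, block, and incubate overnight at room temperature with antibodies to Nav1.6 and Kv1.2, followed by secondaries.

Kv1.2 reveals the pinceau, the basket cell structure enclosing each Purkinje initial segment, by postnatal day 17. It is a clearer guide than ankyrin-G, which is abundant throughout the granule layer. Verify that both groups have pinceaux, then express Nav1.6-positive segments as a percentage of Kv1.2-identified segments in each animal. Controls should approach 100% before any comparison is made.

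Glyoxal does not rescue every antibody, and evidence for its independent benefit is thin. Its contribution can be checked by varying only the fixative.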